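Seeing plenty of intact viral cores, a hurried reader would assume that a mouse retrovirus preparation is copying its RNA into DNA well. Yet certain buffer ingredients keep these protein shells whole without supporting full synthesis, for reasons still unknown. The general point is that machinery can satisfy one visible condition for working and fail another.

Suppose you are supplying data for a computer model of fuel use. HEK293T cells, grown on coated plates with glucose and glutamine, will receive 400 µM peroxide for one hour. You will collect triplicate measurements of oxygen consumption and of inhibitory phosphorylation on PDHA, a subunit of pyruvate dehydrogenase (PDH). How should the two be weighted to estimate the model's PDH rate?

Any weighting would build a rate out of indirect signs. If those signs miss a failing requirement, averaging them preserves their optimism.

| Role | Virus | PDH |
|---|---|---|
| Reassuring sign | Intact cores | Less inhibitory phosphate |
| Real function | Making DNA | Making acetyl-CoA |
| Hidden obstacle | Mechanism unknown | Oxidised DLAT subunit |
| Likely error | Copying overstated | Modelled rate too high |

The cases share their reasoning, though the chemistry must be learned separately. Reversible oxidation of three DLAT cysteines can override dephosphorylation, so activity falls after peroxide. Glutamine use can meanwhile lift oxygen consumption. Both inputs could therefore have the wrong sign. Other laboratories' findings are mixed, so establish the direction in your cultures.

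**What to do:**
- Take enzyme activity from a direct assay of mitochondria, prepared with phosphatase inhibitors and without reductants, and normalise it to protein.
- Check relative flux with a five-to-ten-minute pulse of carbon-13 glucose, calculating labelled citrate over labelled pyruvate.
- Enter respiration into the model only after measuring it with and without a glutaminase inhibitor.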